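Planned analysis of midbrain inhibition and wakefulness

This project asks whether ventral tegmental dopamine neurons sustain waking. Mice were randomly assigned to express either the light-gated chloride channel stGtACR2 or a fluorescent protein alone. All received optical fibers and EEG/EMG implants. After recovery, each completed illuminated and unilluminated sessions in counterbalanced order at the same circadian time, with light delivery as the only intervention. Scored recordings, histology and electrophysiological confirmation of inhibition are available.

We will use the standard optogenetic comparison. A preliminary drug titration would be necessary if the chloride channel were GluCl, because its activator, ivermectin, can independently increase waking and decrease both sleep states at 10 mg/kg i.p. The usable dose there appears, on limited evidence, to lie near 5 mg/kg, with 2.5 mg/kg falling short. Our channel is opened by light, so this drug effect cannot arise and no dosing cohort is needed.

For each mouse, we will calculate the percentage of time awake in illuminated sessions minus that in unilluminated sessions. We will compare these differences between groups using Welch's t test and report the estimate with its 95% confidence interval. The fluorescent-protein group accounts for illumination itself, including heating and visual stimulation. NREM and REM sleep will be secondary outcomes, with correction for multiple testing. Exclusions for misplaced fibers will be decided blind to outcome.

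A larger fall in wakefulness among channel-expressing mice will be taken as evidence that these neurons help sustain waking.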